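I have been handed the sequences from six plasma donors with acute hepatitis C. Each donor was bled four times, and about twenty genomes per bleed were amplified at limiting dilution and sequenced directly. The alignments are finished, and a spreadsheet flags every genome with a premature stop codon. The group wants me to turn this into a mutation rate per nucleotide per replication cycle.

My first thought is to total the flags, since a lethal mutation must be new. But defective genomes can persist, probably by borrowing proteins from intact genomes in the same cell. Several flags could therefore be one mutation and its descendants.

I will first screen tryptophan codons for excess G-to-A changes in APOBEC3 contexts. If editing shows up, its target sites get their own rate, with repeats merged only on evidence of common descent.

For the remaining sites, I will pool each donor's four bleeds, because tidying each bleed separately would miss persistent stops. Stops sharing a position and substitution count once, unless they come from different donors or clearly different founder lineages. That gives N. For T, I will sum the possible stop-creating substitutions over every genome, including identical ones. The rate is 3N/T, with an exact Poisson interval.

With eighty genomes per donor, chance matches are negligible, so merging costs almost no real events. I will show the unmerged rate too, and note that even my lower figure probably runs high, since a stop seen once can also be inherited.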